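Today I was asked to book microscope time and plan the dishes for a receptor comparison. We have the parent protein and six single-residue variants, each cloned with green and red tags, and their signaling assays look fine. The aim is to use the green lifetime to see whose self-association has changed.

A donor's unquenched lifetime can differ between point mutants by as much as FRET shortens it, even when the tag sits far away and signaling is intact. One parental reference could therefore mislead me. How common this is remains unclear, so I'll plan fourteen dishes per session, plus the crowding control, giving every receptor a green-only dish and a green-plus-red dish. Dividing the second dish's amplitude-weighted lifetime by the first's, then subtracting from one, gives that receptor's efficiency. I'll only share references after showing that baseline differences are negligible beside the effect we seek.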